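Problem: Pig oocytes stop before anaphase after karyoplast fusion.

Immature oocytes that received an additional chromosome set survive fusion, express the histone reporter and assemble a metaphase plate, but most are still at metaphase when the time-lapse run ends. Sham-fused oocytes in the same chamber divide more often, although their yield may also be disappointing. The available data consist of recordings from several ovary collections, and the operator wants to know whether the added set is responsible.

Possible cause: The added chromosomes may reduce tolerance of imaging, so one chamber can harm the two groups unequally. Poor sham yield strengthens this suspicion, but good yield does not remove it.

Action: From one collection, prepare filmed and incubator-only dishes of both recipients and shams, keeping everything else alike. Score polar bodies simultaneously, confirm with spreads, and repeat across collections. Calculate sham minus recipient division rates for each condition.

Interpretation: A deficit in the incubator reflects the transfer itself. If a meaningful deficit there is confidently excluded, reduce illumination or correct the chamber, and check that division returns.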